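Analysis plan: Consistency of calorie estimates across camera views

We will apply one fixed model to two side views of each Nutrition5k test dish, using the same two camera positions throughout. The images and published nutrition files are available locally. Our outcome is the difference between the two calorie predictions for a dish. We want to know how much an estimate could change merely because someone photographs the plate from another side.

**Rationale.** Agreement limits on Nutrition5k need care when predictions are compared with the published references. A small fraction of test dishes, below 1%, have grossly overstated weights. The resulting residuals can expand the limits for energy, mass and fat up to tenfold, so an accuracy assessment requires those labels to be audited and corrected.

In this study, both terms in every difference are predictions. No reference value enters the calculation, and a dish labelled with an impossible weight contributes exactly the same difference as it would with a correct label. Wrong test labels therefore cannot widen the spread, and an ordinary paired analysis is appropriate.

**Procedure.**

1. We will select one frame per camera for each dish by a rule fixed in advance, and process both frames with identical model settings.

2. We will pair the predictions by dish identifier and record the number of complete pairs. Dishes will be included regardless of their published mass or energy.

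3. For each dish, we will calculate d, the first camera's prediction minus the second camera's, in kilocalories. We will also calculate the average of the two predictions.

4. We will report the mean of d, which shows whether one position gives systematically higher estimates, and the mean of |d|, which describes the typical disagreement.

5. We will calculate the 95% Bland–Altman limits as the mean of d plus or minus 1.96 times its standard deviation.

6. We will plot d against the average prediction to see whether disagreement grows with estimated meal size. Dishes with large differences will stay in the analysis, because sensitivity to viewpoint is what we aim to measure.

**Reporting.** The limits will be described as repeatability between views, since two estimates can agree while both miss the true calorie content. We will proceed directly with all complete pairs and leave the label files as supplied.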